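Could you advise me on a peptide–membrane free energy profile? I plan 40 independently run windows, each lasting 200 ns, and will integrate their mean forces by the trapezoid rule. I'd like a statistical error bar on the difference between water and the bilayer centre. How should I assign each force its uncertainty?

Assigning uncertainties beforehand can be risky, because a model with adjustable parts will contort them around a wrong assumption. Resting brain scans forced into too few components probably gain spurious connections for that reason. In Gaussian process profiles, noise restricted to sampling error can drive the learned length scale down and ruin the curve.

But that takes a parameter that responds to the assigned noise, and you have none. Trapezoid weights depend only on window positions, so your profile is identical whatever variances you assign.

Use ordinary block averaging. Lengthen the blocks until each force's standard error levels off. Multiply each standard error by its trapezoid weight, sum the squares, and take the square root. That is your statistical error bar.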